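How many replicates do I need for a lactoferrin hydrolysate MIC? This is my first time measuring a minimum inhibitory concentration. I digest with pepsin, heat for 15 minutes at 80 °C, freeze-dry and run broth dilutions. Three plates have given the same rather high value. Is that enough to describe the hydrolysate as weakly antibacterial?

More plates won't settle it, because they would all contain heated digest. Heating can make this hydrolysate look something like twenty times weaker. You may read that lactoferricin survives heat, but your mixture's activity could come from other, less tolerant components.

Stop the pepsin instead by dripping in 1 M NaOH, while stirring, until the pH stabilises at 8.0. Heat-stop half of the same digest for comparison, matching pH and salt afterwards. An MIC at least fourfold higher after heating, across separate digests, suggests real damage. Don't simply divide your value by twenty, as that estimate rests on little evidence.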